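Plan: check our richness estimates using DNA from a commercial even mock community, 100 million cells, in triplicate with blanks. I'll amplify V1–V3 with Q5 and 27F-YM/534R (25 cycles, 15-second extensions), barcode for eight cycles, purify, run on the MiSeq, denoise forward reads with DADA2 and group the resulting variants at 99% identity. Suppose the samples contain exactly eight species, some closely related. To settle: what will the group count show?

The count will probably exceed eight, possibly by a wide margin, because the plan has no chimera-removal step.

Incomplete PCR products can prime on another species' 16S gene and be extended into hybrids. Abundant template, related sequences and 33 total cycles favour this, since the reaction will approach its plateau with plenty of product available to reanneal. Short extensions may add to it, and Q5 proofreading does not prevent it.

DADA2 denoising corrects sequencing errors, but hybrids are real molecules and survive as variants. Removing them is a separate step. Any with a breakpoint inside the forward read and more than about 1% difference from both parents, roughly three bases, can form extra groups. The blanks will not reveal them. Very close species may merge at 99%, but that is unlikely to offset the additions.

Run removeBimeraDenovo before grouping, dilute the template or reduce the cycles, and match the remaining variants to the mock's reference sequences. The count should then approach eight, allowing for merged relatives and divergent 16S copies.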